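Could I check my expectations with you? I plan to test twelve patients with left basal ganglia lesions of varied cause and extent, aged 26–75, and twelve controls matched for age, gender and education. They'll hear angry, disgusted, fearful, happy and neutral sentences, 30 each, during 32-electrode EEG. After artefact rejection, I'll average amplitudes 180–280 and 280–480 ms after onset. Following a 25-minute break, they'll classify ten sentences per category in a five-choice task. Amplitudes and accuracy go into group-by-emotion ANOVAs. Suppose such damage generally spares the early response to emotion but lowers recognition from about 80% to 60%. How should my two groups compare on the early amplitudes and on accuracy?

I start with what ERP averaging was developed on: intact heads, with similar conduction to the scalp and similar response timing. Do these patients have those properties? Fluid-filled cavities can redistribute voltage, but deep lesions should distort it only modestly unless they extend well towards the cortex. A fixed change in gain would also affect all five emotions, and a 100 ms window tolerates small delays. I doubt either would erase the early emotional pattern.

Could one atypical patient drive the result? If one scored at chance, 20%, while eleven scored 80%, the mean would fall only to 75%. Producing a 20-point gap that way would take four such patients, and here the deficit is supposed to be general. One odd waveform would mainly inflate the variance, making a spurious interaction unlikely.

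So I expect both groups to show similar emotion-related amplitude differences at 180–280 ms, with an emotion effect and no reliable group-by-emotion interaction, although twelve per group cannot prove equivalence. Patients should score about 60% against the controls' 80%, or roughly 30 versus 40 of 50 correct. That should give a clear group effect, with an interaction only if some emotions suffer more than others.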